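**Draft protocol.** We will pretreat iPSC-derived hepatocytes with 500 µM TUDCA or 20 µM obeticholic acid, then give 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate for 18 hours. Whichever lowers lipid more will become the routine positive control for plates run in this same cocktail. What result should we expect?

**Comments.** This seeks inhibition under a very strong stimulus, where signal from other sources can obscure a pathway's real contribution. Indeed, TUDCA can reduce thapsigargin-enhanced lipid at 0–50 µM palmitate yet show nothing at 200 µM, for reasons only partly understood.

That misleads when a negative is taken to exclude ER stress, a question requiring a palmitate series and fatty-acid-only controls. You are choosing a control for this exact cocktail, however, and a compound masked in it is unsuitable whatever it does elsewhere. Expect little from TUDCA and roughly a three-quarters reduction from obeticholic acid, though donor lines may differ. Proceed as drafted.

1. Pretreat with each compound or its vehicle, giving obeticholic acid 24 hours ahead.
2. Apply the full cocktail for 18 hours.
3. Measure lipid per cell and adopt the stronger inhibitor.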